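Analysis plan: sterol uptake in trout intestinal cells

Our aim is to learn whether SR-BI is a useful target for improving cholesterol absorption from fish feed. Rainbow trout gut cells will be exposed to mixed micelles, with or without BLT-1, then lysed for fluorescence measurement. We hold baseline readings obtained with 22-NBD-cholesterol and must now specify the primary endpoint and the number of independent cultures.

Fluorescent cholesterol analogues differ in how much receptor activity they reveal. For Caco-2 cells supplied with micelles, the expected BLT-1 effect is negligible with NBD but exceeds 60% with 21-methylpyrenyl-cholesterol. Enlarging an NBD experiment could thus merely sharpen a misleading null. Support for this pattern is thin and reports conflict, so it will be checked in trout cells.

Qualification will use each probe at 5 µM for three hours, in lipid mixtures with 2 and 5 mM taurocholate, followed by a pilot with 10 µM BLT-1. The primary endpoint will be inhibition of the tracer that shows strong carrier dependence and responds to BLT-1. Should both signals fall, we will retest without SR-BI. Should neither fall, we will verify inhibitor activity and receptor expression.

Cultures per arm will be approximately 16 × (standard deviation/difference)², using that tracer's pilot values.

NBD will be designated a passive comparator only if carrier, ezetimibe and SR-BI or NPC1L1 knockdown tests support this. Both high ezetimibe doses in Caco-2 cells and SR-BI loss in mouse macrophages can depress its uptake.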